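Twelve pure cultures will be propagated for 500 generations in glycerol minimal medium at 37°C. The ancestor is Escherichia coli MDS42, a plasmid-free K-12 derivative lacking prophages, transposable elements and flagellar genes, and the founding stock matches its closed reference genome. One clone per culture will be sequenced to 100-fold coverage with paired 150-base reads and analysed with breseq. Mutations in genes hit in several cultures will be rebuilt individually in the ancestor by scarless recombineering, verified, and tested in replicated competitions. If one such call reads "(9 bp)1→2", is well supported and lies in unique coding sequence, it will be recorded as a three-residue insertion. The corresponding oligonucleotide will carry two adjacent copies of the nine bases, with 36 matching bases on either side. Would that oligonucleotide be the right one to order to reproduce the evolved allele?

The call says that nine bases present once in the ancestor occur twice in tandem in the clone. The oligonucleotide is right if that describes the whole change. Nine bases is also the length of target sequence duplicated when certain insertion sequences, including IS1, transpose. If an element lay between the two copies, the evolved gene would probably be disrupted, and rebuilding only the repeat would test a quite different allele.

That explanation needs a source for the element. MDS42 has no transposable elements, prophages or plasmids, the founding stock matches its closed genome, and pure cultures offer no donor. The sequencing also speaks directly to the structure. Two adjacent copies occupy only eighteen bases, so at 100-fold coverage many 150-base reads will cross both and extend into unique sequence on each side. An intervening element could not produce such reads, and the unique location makes mismapping unlikely. The call can be taken literally.

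Adding nine bases preserves the reading frame and lengthens the coding sequence by three codons, even when the repeat begins within a codon. In that case the junction creates one new codon, and routine translation of the allele would reveal the uncommon instance in which it is a stop. The DNA to be ordered would be the same either way.

Two copies with 36 matching bases on each side make a 90-base oligonucleotide, an ordinary length for recombineering. With the arms matching the sequence on either side of the single ancestral copy, the product gains exactly nine bases. A repeat this short should rarely collapse, and the planned verification would catch a failed edit or a synthesis error. Whether the mutation improves fitness without the clone's other changes remains open, but the competitions are there to measure that.

There is very little room for the evolved allele to differ from the one designed. The proposed oligonucleotide is the right one, and it can be ordered without further characterisation of the locus.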